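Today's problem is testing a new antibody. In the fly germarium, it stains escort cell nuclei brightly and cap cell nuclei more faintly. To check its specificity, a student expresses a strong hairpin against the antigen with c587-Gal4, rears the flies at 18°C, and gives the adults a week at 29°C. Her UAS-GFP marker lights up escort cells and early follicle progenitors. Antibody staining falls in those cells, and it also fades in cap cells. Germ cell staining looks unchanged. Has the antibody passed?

A specific antibody could give exactly this result. You may want to blame the faint cap cells on poor staining, since they aren't green. But Gal4 can make enough hairpin to silence a gene without making enough GFP to see. With c587, expect depletion in cap cells along with escort and early follicle cells, even after cool rearing. The driver also works in larval somatic precursors, so some loss may date from development.

Have her identify cap cells by position and shape, helped by PZ1444. For each cell type, she should subtract background and divide the knockdown intensity by that of the same type in controls. Germ cells can show whether the preparations stained comparably, although this cross cannot test the specificity of their signal. She must never normalize to cap cells here, because a shrinking reference makes knockdown look weaker.

The evidence for cap cell depletion is qualitative and covers few proteins, so she should repeat the stain with an independent hairpin on the same temperature schedule.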